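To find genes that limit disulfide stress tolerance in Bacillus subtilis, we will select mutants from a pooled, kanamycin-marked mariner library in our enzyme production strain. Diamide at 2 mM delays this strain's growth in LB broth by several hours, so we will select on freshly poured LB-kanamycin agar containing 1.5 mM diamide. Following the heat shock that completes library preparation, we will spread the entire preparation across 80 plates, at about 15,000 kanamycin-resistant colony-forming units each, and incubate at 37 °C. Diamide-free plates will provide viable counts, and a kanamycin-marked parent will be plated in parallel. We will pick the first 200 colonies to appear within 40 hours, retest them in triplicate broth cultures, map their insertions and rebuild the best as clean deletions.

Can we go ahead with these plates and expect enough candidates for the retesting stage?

The only evidence for this dose comes from broth, where a growth delay partly measures how long the culture takes to destroy the diamide. Cellular thiols reduce it, the cells regenerate those thiols, and growth resumes once enough oxidant is gone. A typical broth inoculum puts millions of cells in each millilitre to share that work. These plates put 15,000 scattered cells on roughly 25 mL of agar, with diffusion replacing whatever each cell removes. A dose that merely delays a culture could therefore kill isolated cells, including mutants with a useful gain in tolerance. Lowering it to 1.5 mM gives no assurance against this.

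The opposite outcome is also possible. Diamide can be lost in warm, rich agar, and if enough disappears, ordinary cells will grow. The first 200 colonies would then largely reflect short lag times or uneven plates. Since these plates are fresh and sparsely seeded, I consider excessive killing the more likely failure, though I cannot be confident without a plate measurement.

The heat shock adds uncertainty because heat and diamide both damage proteins and induce overlapping defences. Freshly heated cells could be injured or temporarily protected, so early appearance may reflect their recovery as much as their insertion. Broth retesting and clean deletions should remove such false positives, but they cannot recover mutants that never formed colonies.

Library size is less worrying. About 1.2 million colony-forming units should cover the nonessential genes many times over, provided the pool is reasonably diverse. Kanamycin is also accounted for by the marked parent and the viable counts. However, those parallel controls would reveal a wrong diamide dose only after the entire preparation had been spent.

I would not approve the 80 plates yet, because the present data do not support an expectation of enough candidates. First run a small plate titration, from about 0.1 to 2 mM, using the marked parent with the same heat treatment, plating density and plate age. Choose the lowest dose that reliably suppresses its colonies for 40 hours, and run the selection there, keeping part of the library frozen in case a second attempt is needed.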